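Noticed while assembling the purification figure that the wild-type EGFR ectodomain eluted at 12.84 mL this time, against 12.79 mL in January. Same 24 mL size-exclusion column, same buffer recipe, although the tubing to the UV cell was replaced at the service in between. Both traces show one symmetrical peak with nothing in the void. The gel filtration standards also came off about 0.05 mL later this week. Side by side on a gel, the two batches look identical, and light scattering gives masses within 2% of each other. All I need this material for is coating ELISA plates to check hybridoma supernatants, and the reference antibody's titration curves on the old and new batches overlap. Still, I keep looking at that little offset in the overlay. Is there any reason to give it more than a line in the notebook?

No, a line is enough. The standards moved by the same 0.05 mL, which fits the new tubing adding about 50 µL before the UV cell. Relative to them, your protein hasn't moved, and the overlapping titrations show that it does the job you need.

Write down "Sample and standards elute 0.05 mL later after tubing replacement; batches equivalent by gel, light scattering and ELISA", use this week's calibration from now on, and go ahead and coat your plates.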